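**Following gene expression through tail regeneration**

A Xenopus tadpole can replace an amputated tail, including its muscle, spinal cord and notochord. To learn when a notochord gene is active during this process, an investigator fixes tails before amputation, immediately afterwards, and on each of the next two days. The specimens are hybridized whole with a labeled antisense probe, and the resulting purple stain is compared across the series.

The customary procedure treats all specimens alike and stops development when the strongest looks ready. This tunes the assay to the freshly opened notochord, which admits reagents readily. Intact notochords admit them poorly, and cut ones are covered by epithelium within a day. Constant expression can therefore resemble a brief response to wounding.

Set conditions using healed tails instead. For days one and two, digest with proteinase K for 15 minutes, allow 10 minutes per wash in PBS containing 0.2% Tween, and develop for roughly 24 hours in BM Purple with levamisole. Beginning at 10 µg/mL and room temperature, adjust digestion until the notochord stains without loss of wound epithelium or blastema. Carry fresh stumps along as positive controls, and reduce development if sense controls darken.

These timings have only qualitative support from weakly expressed genes, and abundant transcripts may need less development. Restored staining also does not establish equal access, so intensity cannot be read as abundance. Verify changes with a reporter line or with tissue sectioned before hybridization.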